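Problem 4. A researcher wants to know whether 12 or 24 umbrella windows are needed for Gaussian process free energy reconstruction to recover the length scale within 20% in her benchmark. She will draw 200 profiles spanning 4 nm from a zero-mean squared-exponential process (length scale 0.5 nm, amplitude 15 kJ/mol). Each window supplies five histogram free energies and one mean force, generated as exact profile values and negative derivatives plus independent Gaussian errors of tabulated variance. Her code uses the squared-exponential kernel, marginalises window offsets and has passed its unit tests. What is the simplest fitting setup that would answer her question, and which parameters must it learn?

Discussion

Start by comparing the process that generates the data with the model that fits them. Both use a zero-mean squared-exponential process, and differentiation is linear, so free energies and forces are jointly Gaussian. Their covariances follow from the kernel and its derivatives, with a minus sign in the energy–force terms. No alternative kernel or fitted mean is required.

Next consider whether extra noise parameters are needed. In real umbrella sampling, slow relaxation and correlated frames can make nominal error bars too small, and a window's histogram and force share a trajectory. Here each profile is fixed and the errors are drawn independently with known variances. The tabulated values therefore go directly on the covariance diagonal, and learning them would only add uncertainty.

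Marginalising the offsets removes one piece of information per window, leaving four energy differences and one force. That gives 60 effective observations with 12 windows and 120 with 24. Even spacing puts centres about 0.33 or 0.17 nm apart, both below the 0.5 nm length scale, so neither design is obviously too coarse. Each profile spans only eight length scales, however, so estimates will scatter even with dense sampling. That is part of what the benchmark measures.

The amplitude is the remaining choice. Force variance equals amplitude squared divided by length scale squared, so the two parameters partly trade off. Fixing the amplitude at 15 kJ/mol would hand the fit information that a reconstruction ordinarily lacks and flatter its recovery of the length scale.

She should therefore use her existing code to maximise the marginal likelihood over just two parameters, length scale and amplitude, with the noise fixed. Fit each of the same 200 profiles under both designs and compare the fractions of estimates between 0.4 and 0.6 nm. Each fraction has a standard error of at most about 3.5 percentage points. Since the model matches the generator exactly, she can be confident that this setup answers her question.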